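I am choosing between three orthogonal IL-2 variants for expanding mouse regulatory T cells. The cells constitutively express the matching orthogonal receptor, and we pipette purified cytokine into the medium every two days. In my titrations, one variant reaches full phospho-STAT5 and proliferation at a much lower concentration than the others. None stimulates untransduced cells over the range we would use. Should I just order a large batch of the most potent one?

Curves like yours arise when free cytokine in the medium meets receptors already on the cell surface, and a lower EC50 means that less protein gives a half-maximal response. Your expansion cultures receive cytokine in the same way, so the titration answers your question. Go ahead with the potent variant.

Potency can become misleading when the cytokine is genetically fused to its own receptor and expressed continuously. The partners are then together from synthesis onward, and a weak ligand may sustain signaling where a strong one hardly works. You add purified protein by pipette, so that concern does not apply. A weak variant would simply need a higher dose and might support the cells poorly.

Choose a concentration near the start of the proliferation plateau, within the range that leaves untransduced cells unstimulated. Titrate the new batch against your current stock, since lots can differ in activity. During the first expansion, follow viable counts and Foxp3 as usual, with native IL-2 and no-cytokine wells as controls.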